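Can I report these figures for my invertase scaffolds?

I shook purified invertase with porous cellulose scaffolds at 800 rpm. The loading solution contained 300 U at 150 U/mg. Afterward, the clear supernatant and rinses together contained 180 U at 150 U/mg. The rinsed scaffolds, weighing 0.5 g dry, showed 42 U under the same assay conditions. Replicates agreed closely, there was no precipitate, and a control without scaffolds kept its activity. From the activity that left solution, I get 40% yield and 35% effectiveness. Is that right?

Compare the specific activity of the liquid before and after loading, because that decides whether your calculation holds. Yours is 150 U/mg both times, so you can go ahead as usual.

Activity depletion misleads when agitation with a carrier inactivates enzyme that stays dissolved. Those units are credited to binding, making yield too high and effectiveness too low, especially when little binds. A stable control without carrier cannot exclude this. However, the inactive protein would remain in the liquid and lower its units per milligram, and your liquid shows no such decline.

Here is the complete calculation.

1. Total the unbound activity, including the rinses, so that enzyme washed off the scaffolds is not counted as attached. You have already done this and obtained 180 U.
2. Subtract that from the activity offered. This gives 300 − 180 = 120 U removed by binding.
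3. Divide by the activity offered to get the yield, which is 120/300 = 40%.
4. Divide the activity observed on the scaffolds by the activity removed to get the effectiveness, which is 42/120 = 35%. This comparison is fair because you assayed the solid and the liquids under the same conditions.
5. Divide the observed activity by the carrier mass to describe the finished catalyst. This gives 42/0.5 = 84 U per gram of dry scaffold.

Working from protein necessarily gives the same answer here. You offered 2.0 mg and recovered 1.2 mg, so 0.8 mg, or 40%, was bound. That amount would supply 120 U as free enzyme. Your preparation is purified and nothing precipitated, so it is reasonable to treat the missing protein as immobilized invertase.

Report 40% yield and 35% effectiveness, and give both specific activities so that readers can see why the figures hold. These data call for no correction and no change in shaking speed.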